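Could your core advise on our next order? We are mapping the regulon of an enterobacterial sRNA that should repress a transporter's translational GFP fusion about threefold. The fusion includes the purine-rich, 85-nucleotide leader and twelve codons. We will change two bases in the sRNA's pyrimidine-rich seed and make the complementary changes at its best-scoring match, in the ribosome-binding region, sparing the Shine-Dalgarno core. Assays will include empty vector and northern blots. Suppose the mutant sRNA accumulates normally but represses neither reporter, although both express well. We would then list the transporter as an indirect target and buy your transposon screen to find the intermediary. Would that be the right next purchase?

Calling the target indirect requires that your compensatory reporter really restores the pairing that matters, so I would start there. The northern rules out an unstable mutant sRNA, and good expression of both reporters rules out a ruined ribosome-binding site. Losing repression suggests that the seed matters, but it doesn't tell you where the seed binds.

For that you have only a prediction, and these sequences make it a shaky one. A pyrimidine-rich seed can often find several partners in a purine-rich leader, especially with G-U pairs allowed. The ribosome-binding region tends to score well simply because it is rich in purines, while the working site could lie farther upstream, perhaps over a translational enhancer. Repression could also need two sites occupied. In either case, changing the seed would damage pairing at every site, and your reporter changes would repair only one. You would see exactly the result you describe from a direct target, with every control looking fine.

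Would wild-type sRNA on the mutant reporter settle it? Lost repression would implicate the predicted site, suggesting that it is insufficient alone or that the swapped pairs bind poorly. Retained repression would fit either another site or an intermediary, so that cross cannot justify the screen. And if the interaction is direct, a screen would probably return general factors such as Hfq.

I would hold the purchase and list the transporter as unresolved. I think an additional or different site in the leader is more likely than an intermediary, though I can't be sure without mapping. Order footprinting of the leader and twelve codons with the wild-type sRNA and Hfq, then reporters carrying compensatory changes at the protected sites, singly and together. Rescue by the mutant sRNA would establish direct regulation. The screen becomes a sensible buy if you find no convincing binding or rescue.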